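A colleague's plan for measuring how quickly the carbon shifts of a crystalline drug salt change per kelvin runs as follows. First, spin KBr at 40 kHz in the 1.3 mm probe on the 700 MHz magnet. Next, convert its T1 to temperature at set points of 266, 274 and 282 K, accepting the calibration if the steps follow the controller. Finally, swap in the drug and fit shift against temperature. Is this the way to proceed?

The acceptance test is too weak. In such setups, T1 can follow the controller yet give a span half again as large as KBr's shift does, and the two temperatures can differ by about 10 K. Since labs' findings vary, check this probe by recording both at each equilibrated point, with the shift anchored independently of T1. Judge absolute values and spans separately. If either conflicts, run neat methanol under matching conditions, work initially with the span it supports, and state the conflict. Should no pair agree, give the range of coefficients across the scales.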